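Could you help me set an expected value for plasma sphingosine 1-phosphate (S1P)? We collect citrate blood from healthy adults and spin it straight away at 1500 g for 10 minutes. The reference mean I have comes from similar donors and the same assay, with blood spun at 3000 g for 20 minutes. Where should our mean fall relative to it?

The usual reasoning says that gentler spinning leaves more platelets and therefore more S1P, but your spin may already remove most of them. In citrate plasma, 2000 g or more for 20 minutes can raise S1P slightly, possibly through release from compressed erythrocytes.

Count your residual platelets first, because removal varies between labs for unknown reasons. If few remain, expect a mean somewhat below the reference. If many remain, yours could be higher. Findings differ across laboratories, so split fresh blood between both protocols and compare concentrations before adopting a value.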